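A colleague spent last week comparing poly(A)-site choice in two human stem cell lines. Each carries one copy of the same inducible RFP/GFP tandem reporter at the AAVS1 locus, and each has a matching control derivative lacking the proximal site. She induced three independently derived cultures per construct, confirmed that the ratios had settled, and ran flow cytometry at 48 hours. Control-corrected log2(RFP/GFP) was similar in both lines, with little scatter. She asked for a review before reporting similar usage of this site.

The usual approach is to read similar ratios as similar site usage, and its flaw appears when the reporter is delivered by transient transfection. Free plasmid can make different lines look alike, even when it responds correctly to stronger sites or a cleavage inhibitor. The evidence for that is narrow, but it would justify integrating the reporter with piggyBac and measuring again.

Her reporter, however, sits at AAVS1. It is already transcribed from a chromosome, at the same position and copy number in both lines. The concern about free plasmid does not apply, and rebuilding the cells would cost weeks without addressing any fault in the experiment.

She should keep her analysis. For each culture, she takes the median log2(RFP/GFP) among RFP-positive cells and subtracts that line's control value to correct for translation differences. She then reports the difference between lines with a confidence interval, counting independent cultures as replicates. Her conclusion that the lines use this reporter site similarly can go into the report as planned.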